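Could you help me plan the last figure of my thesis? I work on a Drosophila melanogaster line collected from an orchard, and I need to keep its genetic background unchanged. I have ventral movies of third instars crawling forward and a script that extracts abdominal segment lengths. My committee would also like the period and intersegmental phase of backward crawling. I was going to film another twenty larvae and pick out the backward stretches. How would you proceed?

Picking reversals out of ordinary footage will leave you with too few cycles, because larvae seldom back up for more than two waves. Touching the head helps only momentarily.

Instead, knot one filament of dental floss around the thorax and let the larva wear it while you film. Expect backward runs of 3–10 waves. Place it ahead of the first abdominal denticle band, snug enough to dent the cuticle without breaking it. You will have to work out the tension on spare animals, going looser on a new one if peristalsis ceases.

Give each larva 30 seconds in an inverted dish coated with 0.8% agarose, then record 1–2 minutes at 30 frames per second. Analyze straight runs of three waves or more. Take A7's dominant frequency f, confirm significant multitaper coherence between each segment and A7, and divide the unwrapped phases in degrees by 360f. The magnitude of the slope against segment number is your intersegmental delay, and 1/f is your period.

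State in the legend that constriction induced the crawling.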